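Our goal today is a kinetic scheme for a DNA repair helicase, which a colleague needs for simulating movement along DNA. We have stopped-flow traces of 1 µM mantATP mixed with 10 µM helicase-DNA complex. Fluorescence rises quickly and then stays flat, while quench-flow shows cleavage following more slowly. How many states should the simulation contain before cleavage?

Answering "one bound state" could drop a real intermediate from every simulation. Departing diphosphate loses fluorescence, which can cancel the small rise from a conformational change. So measure the diphosphate Kd of several analogs on the helicase-DNA complex, and repeat with one whose Kd lies well below your enzyme concentration. Retention is roughly [E]/([E] + Kd), so here 1 µM keeps about 90% bound. Any change that limits cleavage will share its rate. To order them, use identically labeled ATPγS, checking that it stays uncleaved. A surviving slow phase supports an additional state before cleavage.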